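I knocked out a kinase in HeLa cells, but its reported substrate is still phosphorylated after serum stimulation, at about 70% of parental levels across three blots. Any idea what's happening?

Most likely another kinase phosphorylates the same site, since serum activates several with overlapping motifs. Yours may contribute only the missing 30%, or the cells may have adapted.

The other main possibility is residual kinase from an unedited allele, exon skipping or a downstream start, especially as HeLa carries extra copies of many genes. Sequence the locus and blot beside parental cells with an antibody against the catalytic region, looking for shorter bands too. A little kinase can sustain much of the signal, so settle this before pursuing paralogs. Also confirm that your phospho band disappears with substrate knockdown, and normalize to total substrate.

The quickest test is to pretreat both lines for 30 to 60 minutes with inhibitors of your kinase or the likeliest alternatives, then sample 5, 15 and 30 minutes after serum. Early points can reveal a defect that saturation hides. If selective inhibitors are unavailable, knock down the closest paralog in the verified knockout.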